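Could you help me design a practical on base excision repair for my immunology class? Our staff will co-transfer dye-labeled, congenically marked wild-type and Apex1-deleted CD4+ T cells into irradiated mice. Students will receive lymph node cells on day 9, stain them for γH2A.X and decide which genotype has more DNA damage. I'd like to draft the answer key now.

Most instructors would write "brighter means more damaged," but that could reward the wrong answer. Healthy dividing CD4+ cells stain strongly, and the knockouts can be dimmer despite more abasic sites and apoptosis. This pattern differs across labs, so check the direction in a pilot before finalizing the key. Add a day 5 harvest, sort by genotype and division number, and have students quantify abasic sites with an aldehyde-reactive probe, alongside annexin V staining. Give full marks for judging damage from the lesion counts.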